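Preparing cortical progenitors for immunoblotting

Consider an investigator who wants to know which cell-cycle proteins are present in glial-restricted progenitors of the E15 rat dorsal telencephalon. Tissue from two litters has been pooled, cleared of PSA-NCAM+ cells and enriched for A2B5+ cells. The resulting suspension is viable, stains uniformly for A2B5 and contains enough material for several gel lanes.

Culture the suspension for about seven days before extracting protein. Use fibronectin/laminin-coated dishes at 37°C and serum-free DMEM/F12 supplemented with N2 and 10 ng/mL bFGF, passaging twice and removing unattached cells. This is necessary because some three-quarters or more of the starting cells are postmitotic neurons, whose matching surface markers defeat further sorting. Their poorer adhesion and survival eliminate them in culture. Supporting evidence is limited, so confirm that βIII-tubulin has disappeared from a duplicate dish. The resulting blots represent expanded progenitors, whose cell-cycle proteins may differ from those in vivo.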